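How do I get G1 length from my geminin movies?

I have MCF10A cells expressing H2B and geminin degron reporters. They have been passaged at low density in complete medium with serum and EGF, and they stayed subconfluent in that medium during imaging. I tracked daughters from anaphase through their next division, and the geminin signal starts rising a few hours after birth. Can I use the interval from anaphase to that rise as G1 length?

The start of the geminin rise marks APC/C-Cdh1 inactivation, which roughly coincides with the start of DNA replication in cycling cells. For your experiment, then, the answer is yes.

The two events can separate when cells return from mitogen starvation. In that first cycle, MCF10A cells begin incorporating detectable EdU about an hour after the reporter turns upward, and entry times need an offset. Your cells had serum and EGF throughout, and you followed them from one division to the next. Adding an hour would simply make your G1 estimates too long.

You can do the ordinary analysis.

1. Record the anaphase time for each daughter from the H2B channel.
2. Extract its background-subtracted nuclear geminin intensity. Choose a window that includes the low G1 baseline and the early part of the sustained rise, leaving out the drop at mitosis.
3. Fit F(t) = a + b·t + c·max(0, t − t0). Here a and b describe the baseline, c is the added slope, and t0 is onset. Fitting the bend avoids waiting for a fixed brightness threshold, which dim cells cross later than bright ones.
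4. Overlay a selection of fits on their traces to catch tracking errors or isolated bright frames. Apply the same fitting rules to all wells.
5. Calculate G1 length as t0 − anaphase time.
6. Show the distribution and the median for each biological replicate, and report how many tracks you excluded and why.

In your methods, say that S-phase entry was estimated from reporter onset in continuously cycling cells. The agreement is approximate for any individual cell, and your frame interval also limits precision, so avoid interpreting differences of a few minutes. The movies you already have are enough for the measurement you describe.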